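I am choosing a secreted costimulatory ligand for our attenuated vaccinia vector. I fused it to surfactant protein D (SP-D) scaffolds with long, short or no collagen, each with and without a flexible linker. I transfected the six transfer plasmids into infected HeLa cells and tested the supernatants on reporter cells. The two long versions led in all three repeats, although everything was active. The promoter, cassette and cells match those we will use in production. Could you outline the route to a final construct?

Build your best collagen-free design as a virus alongside the winner, and let the output of those viruses decide.

Supernatant activity is roughly protein concentration multiplied by activity per unit protein. A collagen-containing SP-D fusion can be made well from a plasmid in infected cells yet poorly from the viral genome, even with the same cassette and cells. The loss can be enough to reverse your ranking. Neither further screening nor a comparison at equal protein concentrations will reveal it.

1. Shortlist two or three structurally different, active designs. Your two long versions could fail together, so reserve a place for the best collagen-free one. It should retain the N-terminal peptide and coiled coil, which support oligomerisation. A flexible linker between the coiled coil and ligand may improve it.
2. Make the viruses now, in parallel, so that a disappointing result does not cost another round of construction.
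3. Verify their sequences and titre the stocks. Infect production cells side by side at the same multiplicity of infection, include empty vector, and harvest together.
4. Titrate the new supernatants alongside saved screening samples. Score each as the dilution factor giving one fixed, unsaturated reporter signal.
5. Divide the winner's score by the collagen-free score in each setting. A ratio that moves from above one to reproducibly below one marks a reversal.
6. Run a reducing immunoblot of the supernatants against a shared epitope. Weak bands indicate low yield, while normal bands with little activity suggest poor function or assembly. Non-reducing blots reveal only disulfide-linked multimers.
7. Select the virus with the highest reproducible activity per volume, and confirm that it replicates like empty vector.

I would tentatively expect better expression without collagen. However, the cause is unknown, and the evidence covers only one fusion partner in Copenhagen-strain vaccinia with HeLa supernatants. Your parallel infections will show whether it applies to your ligand.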